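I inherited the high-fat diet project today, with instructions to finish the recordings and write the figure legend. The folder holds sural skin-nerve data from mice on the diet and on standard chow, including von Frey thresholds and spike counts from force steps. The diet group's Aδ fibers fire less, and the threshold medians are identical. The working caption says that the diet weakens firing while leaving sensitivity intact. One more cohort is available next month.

Can I defend "intact"? Our filaments roughly double at each step, so a fiber's threshold could climb by half without changing its score. Both medians could easily land on one filament despite a real shift.

That makes a finer threshold measurement my priority for the last cohort. I will put the feedback-controlled probe on each fiber's most sensitive spot, ramp continuously, and read the force at the first spike. I will try 0 to 100 mN over 10 seconds, adjust in pilots, then lock the rate and tip. Fibers that never fire stay in as above-maximum values. Sustained steps will run separately.

I need to decide beforehand what shift matters, because "intact" survives only if the confidence interval for the Aδ threshold ratio excludes it. Since the case for ramps is indirect, I will also use filaments on those fibers and compare without pooling.

Today I can check each old fiber's lowest effective step, though that is rough. The caption will say that firing fell and threshold remains unresolved.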